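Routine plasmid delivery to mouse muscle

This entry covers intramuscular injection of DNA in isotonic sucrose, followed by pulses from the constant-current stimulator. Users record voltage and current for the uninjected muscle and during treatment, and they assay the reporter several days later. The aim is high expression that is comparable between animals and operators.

Conductance readings rebound quickly after even a large sucrose injection: roughly 40% of the fall reverses within a minute, and by five minutes they reach or may exceed baseline.

1. Arm the stimulator beforehand, allowing twice the baseline voltage, because low conductance demands more.
2. Inject and pulse immediately, because the extra field fades and a minute's pause can halve expression.
3. Confirm that I/V is below baseline, since otherwise you should assume no field gain.
4. Test new rigs at zero, one and five minutes in separate muscles, because supporting evidence is sparse.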